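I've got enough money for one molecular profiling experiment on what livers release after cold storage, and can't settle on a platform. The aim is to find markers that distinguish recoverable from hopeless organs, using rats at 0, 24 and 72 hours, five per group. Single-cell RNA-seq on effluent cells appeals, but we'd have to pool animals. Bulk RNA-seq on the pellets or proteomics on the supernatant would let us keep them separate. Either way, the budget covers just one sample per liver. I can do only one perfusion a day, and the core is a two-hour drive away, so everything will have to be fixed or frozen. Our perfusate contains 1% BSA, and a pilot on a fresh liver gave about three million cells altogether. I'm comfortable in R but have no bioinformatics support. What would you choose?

I'd choose bulk RNA-seq on the pellets, keeping all 15 livers separate. Pooling for single-cell sacrifices replication, and 1% BSA would mask scarce proteins. Proteomics wins only if you can collect an albumin-free flush.

- Collect the mixed recirculated perfusate at the end of a fixed run, say three hours. The first effluent can make the worst livers look nearly healthy, because they shed most of their intact hepatocytes later.
- Randomise perfusion order.
- Count the cells, save a cytospin, then lyse the pellet in 1 ml TRIzol and store at minus 80.
- Extract everything together and request low-input, rRNA-depleted libraries at about 30 million read pairs each, since these tolerate degradation.
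- Ask for a count matrix and use DESeq2, checking hits against the cytospins because many will reflect cell composition.

Check RNA yield from one 72-hour liver before committing. Storage time only stands in for recoverability, so record bile output and freeze supernatant for validating candidates.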